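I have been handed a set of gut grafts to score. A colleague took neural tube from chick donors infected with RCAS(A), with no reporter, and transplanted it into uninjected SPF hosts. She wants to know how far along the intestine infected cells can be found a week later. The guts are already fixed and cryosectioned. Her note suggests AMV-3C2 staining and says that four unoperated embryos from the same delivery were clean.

The essential step is to stain for subgroup A envelope and score distance from that. AMV-3C2 sees p19 Gag, which many SPF embryos make from their own subgroup E proviruses. One small endogenous patch in the hindgut would look like an infected colony and become my farthest point.

Do her four clean embryos help? They help very little, because expression varies within a flock. If a third of embryos were positive, all four would be negative with probability (2/3)^4, or about 20%. Each host has its own status anyway. I have no rate for gut, since the limited evidence comes from White Leghorn heads, so I should stain more unoperated guts for Gag.

I will try chicken anti-A at 1:5000 overnight at 4°C, followed by fluorescent anti-chicken IgY. Its support is unpublished, so I need known infected tissue, a secondary-only slide and ideally uninjected Gag-positive tissue, which should stay dark. My fallback is an A-specific gp85 in situ probe. Since RCAS spreads, I will report infected cells without assuming donor origin.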